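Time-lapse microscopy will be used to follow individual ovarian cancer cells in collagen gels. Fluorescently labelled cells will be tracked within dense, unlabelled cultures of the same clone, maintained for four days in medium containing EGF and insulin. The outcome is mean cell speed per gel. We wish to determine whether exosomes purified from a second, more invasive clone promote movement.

A cell already stimulated by its neighbours' exosomes and by growth factors may move no faster when given more exosomes. We will therefore include secretion blockade and replacement from the outset.

Gels will receive GW4869 or matched DMSO, each with donor exosomes or plain liposomes. Since the approach is unvalidated in this format, we will verify that the dose cuts vesicle release per cell and preserves four-day viability. The primary estimate is the speed gained with exosomes over liposomes in inhibited gels, compared across independent experiments with the gain in DMSO. Rescue alone will not imply that untreated cells accelerate.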